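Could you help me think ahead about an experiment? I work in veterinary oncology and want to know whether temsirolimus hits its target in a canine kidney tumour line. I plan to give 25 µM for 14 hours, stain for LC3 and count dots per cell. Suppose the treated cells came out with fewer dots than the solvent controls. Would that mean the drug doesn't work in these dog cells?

Fewer dots would not show that. Active temsirolimus at 40 µM reduces LC3 puncta in human RCC4 cells at 9 hours, probably by speeding autophagosome clearance. Whether your canine line does likewise needs checking. Compare a trusted batch with solvent at 25 µM for 14 hours, in at least three runs, to learn which way the dots move. Blot matching cultures, without chloroquine, for phospho-S6 and total S6. If phosphorylation persists, check the drug and dosing. If it vanishes with total S6 unchanged, conclude that mTOR is inhibited, even with fewer dots.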